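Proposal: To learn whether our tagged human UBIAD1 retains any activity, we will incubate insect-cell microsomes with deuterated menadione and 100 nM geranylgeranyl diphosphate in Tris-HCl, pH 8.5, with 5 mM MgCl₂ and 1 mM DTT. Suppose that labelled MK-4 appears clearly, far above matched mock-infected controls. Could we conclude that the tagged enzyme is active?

Review: This recipe includes the family's standard cofactor, and a standard addition can work against particular substrates, distorting rates and preferences. In UBIAD1 microsomes, added magnesium can lower MK-4 formation even though it promotes the geranyl and farnesyl reactions up to 30 mM. Reports conflict, so authors claiming maximal rates or donor preferences should titrate it for each donor in their own material.

You ask only whether activity exists, and your supposed result is positive. Suppression could make that peak smaller, but could not create labelled MK-4 above the controls. The conclusion would hold however much signal the magnesium cost, so proceed with the buffer as written.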